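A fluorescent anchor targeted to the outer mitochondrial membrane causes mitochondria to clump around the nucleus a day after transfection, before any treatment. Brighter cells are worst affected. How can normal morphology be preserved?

Lower the anchor's expression first. Crowding the outer membrane with a fusion protein commonly clusters mitochondria, especially if the fluorescent tag sticks to itself and tethers neighbors together.

- Use a quarter to a tenth as much anchor plasmid, keeping total DNA constant with empty vector, and image at 12 to 16 hours. For more even expression, use a weaker promoter such as PGK, an inducible construct, or a stable line sorted for dim cells.
- If moderately dim cells still clump, suspect the tag. DsRed, tdTomato, TagRFP and even EGFP can self-associate on membranes. Switch to mEGFP (A206K) or mScarlet-I.
- If a monomeric tag also clumps at low levels, change the targeting segment. Try the TOM20 N-terminal anchor or the OMP25 C-terminal tail, keeping your domains facing the cytosol. Avoid full-length TOM20 or MAVS, whose overexpression can itself cause clustering.

The quickest test is one plate with a DNA titration of your anchor alongside a monomeric version. Stain with MitoTracker and use untransfected neighbors as the reference. Rescue at matched expression implicates the tag, while rescue only at lower expression points to crowding.

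Then set a brightness ceiling and select cells before treatment. If the anchor recruits a cargo, reduce the cargo too, so that the anchor remains in excess and recruitment stays strong.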